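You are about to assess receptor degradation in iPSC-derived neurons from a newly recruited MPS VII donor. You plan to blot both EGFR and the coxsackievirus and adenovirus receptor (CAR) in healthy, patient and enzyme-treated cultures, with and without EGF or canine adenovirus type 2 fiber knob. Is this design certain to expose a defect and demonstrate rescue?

The design is right, although a new donor may give a different answer. The established pattern belongs to homozygous L176F neurons in 2D culture: EGFR loss is normal, CAR loss fails, and β-glucuronidase restores it. EGFR alone overlooks this, as does testing that patient's progenitors.

Begin with conditions taken from progenitor work, namely 200 ng/mL ligand at 4°C for 15 minutes before fresh medium at 37°C. Follow EGFR through 0, 0.5, 4 and 24 hours and CAR through 0, 0.5 and 2 hours. Then act on the outcome.

- If healthy neurons retain either receptor, adjust the timing before interpreting patient lanes.
- If patient neurons retain only CAR, record a selective failure of ligand-induced loss. Separate uptake from digestion with surface labeling and a lysosomal inhibitor control.
- If treatment restores CAR loss, record rescue of that response. If it doesn't, verify enzyme activity in the treated cells.
- If untreated patient neurons lose both normally, accept the result and clear those two receptors only.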